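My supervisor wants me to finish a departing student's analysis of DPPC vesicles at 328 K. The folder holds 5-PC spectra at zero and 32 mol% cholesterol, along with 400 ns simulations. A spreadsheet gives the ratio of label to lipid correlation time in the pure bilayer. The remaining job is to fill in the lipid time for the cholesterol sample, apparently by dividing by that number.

Dividing assumes that cholesterol slows both molecules equally. Do I have grounds for that? In simulations of fluid DPPC, the carbon-5 nitroxide can take around twice as long to relax while the ordinary segment keeps roughly its old time. The spreadsheet could therefore put me out by a factor of two.

Could I work from the increased order instead? Only by assuming a diffusion coefficient, and leaving that unchanged in a cone model gives too short a time when diffusion slows as the cone narrows.

So I'll go back to the coordinates. For every unlabelled sn-2 carbon 5, I need the unit vector u perpendicular to both C–H bonds. I'll compute C(t) = ⟨P2(u(0)·u(t))⟩ across lipids and starting frames, out to a clear plateau. Fitting (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S² gives each sample its own order S, and wτ1 + (1 − w)τ2 fills the empty cell.

I shouldn't force an unchanged answer, since reports from different labs conflict. I'll request NMR relaxation data as an independent test.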